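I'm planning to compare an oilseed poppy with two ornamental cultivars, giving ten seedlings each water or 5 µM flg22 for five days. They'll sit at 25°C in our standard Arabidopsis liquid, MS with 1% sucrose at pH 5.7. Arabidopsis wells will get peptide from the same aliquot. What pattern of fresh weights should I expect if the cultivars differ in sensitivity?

Most people would worry about a dead peptide stock, but your Arabidopsis wells will expose that. I'm more concerned that a recipe built around one organism is being used to rank others. Each may lie a different distance from its best conditions, so the ranking partly measures fit to the recipe. In yeast extracts that make protein, the better energy source can switch depending on whether the extract was desalted, probably because one source needs small molecules that desalting removes.

For you, the ingredient in question is sucrose. You could see one cultivar modestly stunted and two unaffected even if all three are similarly responsive, which is exactly what you'd read as differing sensitivity.

The routine 1% can mask inhibition in poppy while leaving it obvious in Arabidopsis. The evidence is narrow, and the idea that sugar subsidises defence is unproven. Move treatment into sucrose-free MS, where responsive poppies weigh about a quarter less than mocks. For the first two runs, keep a parallel 1% set with its own mocks and otherwise identical handling. If the differences occur only there, describe them as dependent on the medium.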